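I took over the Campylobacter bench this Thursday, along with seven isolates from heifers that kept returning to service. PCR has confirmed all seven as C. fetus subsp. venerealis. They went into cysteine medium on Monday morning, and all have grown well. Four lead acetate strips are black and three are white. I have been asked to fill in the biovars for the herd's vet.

The four black ones are intermedius, but I cannot name the other three yet. About a fifth of intermedius isolates still look negative after three days, and healthy growth does not rule that out. I will mark them pending, keep them microaerobic at 37 °C and look again on Saturday, day five, when most slow producers will have shown themselves. Any blackening means intermedius. Whatever remains white gets the L-cysteine transporter PCR, which gives 714 bp for intermedius and 310 bp for venerealis. The vet can hear about the infection today.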